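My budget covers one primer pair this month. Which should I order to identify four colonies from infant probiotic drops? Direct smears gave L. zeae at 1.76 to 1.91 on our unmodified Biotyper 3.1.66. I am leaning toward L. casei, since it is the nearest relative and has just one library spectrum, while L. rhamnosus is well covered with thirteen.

Best answer: The telling detail is the name L. zeae paired with scores between 1.7 and 2.0. From probiotic smears on that library, this most often means L. rhamnosus, which can fail to match itself even with thirteen entries. Order L. rhamnosus primers known not to amplify L. zeae or L. casei. Run both of those and L. paracasei as negative controls, with authentic L. rhamnosus as the positive. The supporting evidence is limited to one laboratory, so keep the names provisional until an independent assay agrees with your PCR.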